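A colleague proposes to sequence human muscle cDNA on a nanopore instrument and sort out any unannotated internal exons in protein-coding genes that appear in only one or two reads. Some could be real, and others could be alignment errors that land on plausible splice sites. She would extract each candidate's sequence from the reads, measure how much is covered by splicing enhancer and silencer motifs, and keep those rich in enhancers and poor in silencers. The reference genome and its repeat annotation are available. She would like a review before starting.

The main weakness is that spliced reads omit the introns, which hold part of the evidence. Real human internal coding exons average more enhancers and fewer silencers than pseudo-exons, the intronic stretches with plausible but apparently unused splice sites. Their flanks show the opposite pattern. She should return to the genome and score each candidate against its surroundings.

1. Keep candidates of at least 46 nucleotides with introns of at least 126 on both sides. Set the others aside as unscored.
2. Extract the sense strand and remove 3 nucleotides from each end.
3. Skip the 20 intronic nucleotides before the candidate and the 6 after it, then take the next 100 outward on each side.
4. Use the combined hexamer lists, ESEcomb for enhancers and ESScomb for silencers. For each, find the fraction of positions covered in the candidate, De, and in the pooled flanks, Di.
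5. Calculate (De − Di) / max(De, Di), assigning zero when both are zero.
6. Favor enhancer scores above +0.136 or silencer scores below −0.216.

For mostly ancient human coding exons with fixed splice sites, against equal numbers of repeat-free pseudo-exons, each score is about 70% accurate. Including the flanks adds roughly ten points for silencers and a few for enhancers. Her rare candidates need not be sorted that well, and if most are spurious, many passes will be false.

Two groups need different handling. Young human exons outside Alu elements, the common primate repeats, show weaker contrast, so she should not discard them for a weak score. Antisense Alu pseudo-exons of 80 nucleotides or more pass the silencer cutoff on average, so a pass says little about such candidates. She should list those separately.

I recommend ranking the repeat-free candidates with the flanks included, then confirming the leading ones by RT-PCR before annotating them.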